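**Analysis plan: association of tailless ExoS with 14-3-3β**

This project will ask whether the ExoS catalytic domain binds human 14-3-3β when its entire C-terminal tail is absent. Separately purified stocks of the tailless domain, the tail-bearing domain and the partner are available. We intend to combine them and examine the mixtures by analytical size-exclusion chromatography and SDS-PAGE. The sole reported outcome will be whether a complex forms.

**Choice of preparation.** Mixing is suitable for this outcome. It misleads when the tailless domain is used to ask whether catalysis requires the tail: made in E. coli, that domain is inactive after mixing with 14-3-3β but active after co-expression with it. However, it does bind its partner after mixing. Since association is all that this project will report, co-expression is unnecessary.

**Procedure.**

1. We will clarify each stock by centrifugation, measure its concentration, and bring all proteins into the same running buffer.
2. Each protein will be run alone, at the concentration to be used in the mixtures, to establish where it elutes.
3. The tailless domain will be incubated with 14-3-3β and run on the same column, with the same injection volume and flow rate.
4. The tail-bearing domain will be mixed and run identically as a positive control for detecting a complex.
5. Matching fractions from all runs will be examined by SDS-PAGE, so that each peak can be assigned to the proteins it contains.
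6. The runs will be repeated with freshly prepared mixtures to check reproducibility.

**Analysis.** We will overlay each mixture's trace on the sum of the traces of its individual components. Binding will be scored when the ExoS domain moves to an earlier elution position in the presence of 14-3-3β and both proteins appear in the shifted fractions. Overlap that is already present in the single-protein runs will not count. If the positive control fails to shift, we will check the stocks and column before interpreting the tailless sample.

**Reporting.** The report will show the traces beside their gels and make no statement about catalytic activity. We will proceed with the existing stocks and report a reproducible shift containing both proteins as binding without the tail.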